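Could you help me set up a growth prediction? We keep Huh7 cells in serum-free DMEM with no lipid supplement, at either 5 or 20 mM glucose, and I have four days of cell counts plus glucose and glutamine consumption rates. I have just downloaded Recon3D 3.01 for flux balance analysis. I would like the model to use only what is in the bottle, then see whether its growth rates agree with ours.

Your medium contains no fat, and Recon3D 3.01 cannot make the generic acyl groups Rtotal, Rtotal2 and Rtotal3 that its biomass phospholipids require. A default triglyceride sink hides this by acting as a source. Closing it gives zero growth, while leaving it open supplies carbon and energy your cells never had. Repair the network first.

1. Close sinks, demands and all uptake except DMEM components and oxygen. Keep the default secretion bounds.
2. In the cytosol, add stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. The equal shares are an assumption.
3. Add Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA.
4. Test each donor with a temporary demand, because one blocked donor stops the pool. Watch the octadecadienoyl isomer, since human cells cannot make linoleate.
5. Confirm phospholipid production and growth, then verify that no ATP or carbon appears with all uptake closed.

Now apply your measured consumption rates and compare predicted growth with your counts. The patch makes growth feasible but does not validate lipid fluxes.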